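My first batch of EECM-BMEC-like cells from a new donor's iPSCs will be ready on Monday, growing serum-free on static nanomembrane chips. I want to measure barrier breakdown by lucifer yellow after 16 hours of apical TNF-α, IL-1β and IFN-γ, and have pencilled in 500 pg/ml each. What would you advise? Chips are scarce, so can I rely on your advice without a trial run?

Titrate first, using 0, 1, 10, 25, 50, 100 and your 500 pg/ml each. In this system, 10 activates with some leak, 25 breaks most barriers, and 50 to 100 already causes cell loss, so 500 risks measuring bare membrane. Those doses are established for one line only, so your donor needs the trial. You can adopt the checks without one: inspect live coverage, report ruined chips, then compare permeability with unstimulated controls. Plan on 25 pg/ml, lowering it if cells vanish and raising it only if barriers stay tight.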